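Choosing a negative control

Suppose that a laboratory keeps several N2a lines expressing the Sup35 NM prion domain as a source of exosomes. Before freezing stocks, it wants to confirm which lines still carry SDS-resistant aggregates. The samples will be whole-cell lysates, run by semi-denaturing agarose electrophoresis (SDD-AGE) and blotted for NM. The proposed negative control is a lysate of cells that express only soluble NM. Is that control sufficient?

It is sufficient, because the samples are themselves lysates.

A lysate control falls short when exosomes are the material under comparison. Sup35 NM exosome preparations that look alike by SDD-AGE can differ markedly in small oligomers after glutaraldehyde cross-linking and SDS-PAGE. In that assay, even exosomes from soluble-only cells give a diffuse smear, while the corresponding lysate shows no multimers. Anyone cross-linking vesicles therefore needs soluble-only vesicles to reveal the background.

Here no vesicle preparation goes on the gel, and no claim is being made about small oligomers. Whatever produces the exosome smear has no bearing on the choice. SDD-AGE detects the SDS-resistant material that the laboratory is asking about, and the control is the same kind of sample as the unknowns.

Prepare all the lysates in the same way, load comparable amounts of NM, and run the soluble-only lysate on the same gel. Score a line as positive if it shows high-molecular-weight NM signal that the control lacks, and freeze stocks from the positive lines.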